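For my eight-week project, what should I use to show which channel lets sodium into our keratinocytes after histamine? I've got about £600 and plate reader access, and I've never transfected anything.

I'd use the sodium dye ING-2 AM with a small inhibitor panel. That can identify a likely channel in eight weeks, whereas learning and validating knockdown would stretch your time and money. Get quotes first, as the dye and two blockers could take most of your £600.

Spend the first two weeks establishing the response. Load confluent cells in black, clear-bottomed 96-well plates with 5 µM dye and 0.02% Pluronic F-127 for an hour, then wash into HEPES-buffered saline. Read near 515 nm excitation and 545 nm emission, recording a baseline and then 15 minutes after 1 to 100 µM histamine. Replacing sodium with NMDG should abolish the rise, while 5 µM gramicidin provides a positive control.

Then try 15-minute pretreatments, buying in this order and borrowing where possible:

- Test TRPV4 with 1 µM HC-067047, since it has been linked to histamine responses in keratinocytes.
- Test TRPM4 with 3 to 10 µM NBA, since histamine raises calcium, which opens this channel. Avoid 9-phenanthrol, which is less selective.
- If neither works, try 10 µM BTP2 for store-operated entry, or 10 µM cariporide for sodium/proton exchange, since the route could be a transporter.

Use at least three wells per condition on three separate days, with matched DMSO and inhibitor-only controls. Normalise each well to its baseline, then run a concentration series on your best hit. Freeze the dye in dry, single-use aliquots so it lasts.

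Blocking TRPV4 could also remove the calcium that opens TRPM4, so describe a hit as evidence that the channel contributes. If a colleague can help with siRNA, that is the best confirmation.

If there is no reliable sodium signal by week three, borrow some Fluo-4 to check that histamine raises calcium. It also makes a good fallback assay, although your conclusions would then concern calcium.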